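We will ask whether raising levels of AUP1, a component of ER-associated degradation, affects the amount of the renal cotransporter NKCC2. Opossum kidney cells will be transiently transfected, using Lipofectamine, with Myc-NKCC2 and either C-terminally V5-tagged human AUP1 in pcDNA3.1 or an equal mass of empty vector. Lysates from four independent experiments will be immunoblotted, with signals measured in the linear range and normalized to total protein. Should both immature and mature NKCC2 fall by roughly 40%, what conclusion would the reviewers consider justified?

The blot responds to the amount of extractable NKCC2 at each band position, which reflects synthesis, maturation and removal together. Linear detection and total-protein normalization make loading or saturation unlikely explanations for a 40% fall. A simple block in maturation would shift signal from the mature band to the immature one, so a fall in both indicates less transporter overall. Increased removal from the ER would give this pattern, but so would reduced synthesis.

If AUP1 had no particular action on NKCC2, some decrease could still arise because a second expressed protein competes for cellular resources. Equal amounts of empty pcDNA3.1 match the DNA load and supply a competing promoter, although they do not match the burden of translation and membrane insertion. That remaining burden would have to cut NKCC2 production by two fifths to explain everything. This is possible with very strong expression, so it limits claims of selectivity, although the measured decrease would still be real.

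The V5 tag could also alter AUP1, whose C-terminal region recruits the ubiquitin-conjugating enzyme UBE2G2. To mislead here, however, this short peptide would have to create an NKCC2-lowering activity that untagged AUP1 lacks. Tag interference would more plausibly weaken normal function, and blocking ER-associated degradation would tend to make immature NKCC2 accumulate. The tag is therefore an unlikely source of the decrease.

Reviewers should accept that co-expressing AUP1-V5 lowers steady-state immature and mature NKCC2 by roughly 40% relative to empty vector in opossum kidney cells. The result is consistent with enhanced ER-associated degradation but does not establish it. That stronger claim would need a chase showing faster loss of the immature form and rescue by proteasome inhibition, while a claim of selectivity would need an unrelated ER membrane protein expressed in place of AUP1.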